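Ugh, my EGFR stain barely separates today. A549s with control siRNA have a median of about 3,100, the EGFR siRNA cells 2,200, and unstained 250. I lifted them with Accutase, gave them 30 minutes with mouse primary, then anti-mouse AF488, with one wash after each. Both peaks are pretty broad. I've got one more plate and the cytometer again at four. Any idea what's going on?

My best bet is secondary background from too little washing, though a weak knock-down would look similar. Unstained cells can't distinguish them, so add a secondary-only tube at four.

1. If secondary-only is bright, fix the background. Block for 15 minutes in PBS with 2% BSA and 5% serum from the secondary's host. Spin the secondary, use about 1:1,000, and wash three times after each antibody.
2. If it is near 250, try your usual primary concentration, threefold more and threefold less on both populations. Too little compresses the difference, while too much sticks nonspecifically, which a matched isotype will help reveal.
3. If the controls are clean and the ratio won't move, you probably have only about 30% knock-down. Harvest at 72 hours next time and check transfection efficiency, since uneven uptake broadens the peak.

Keep everything on ice after lifting to limit EGFR internalisation. Filter the cells, add a viability dye and gate on live singlets, because dead cells and clumps also spread the peaks. About 100,000 cells per tube is enough to run these comparisons together.

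Before staining, set aside a pellet from each condition for a western or qPCR, so your last plate tells you whether the siRNA worked either way.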